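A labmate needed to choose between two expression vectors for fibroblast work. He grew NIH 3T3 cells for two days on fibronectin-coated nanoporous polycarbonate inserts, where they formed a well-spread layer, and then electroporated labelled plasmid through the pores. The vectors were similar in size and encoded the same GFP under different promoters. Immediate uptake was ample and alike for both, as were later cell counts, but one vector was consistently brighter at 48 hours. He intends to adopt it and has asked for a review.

Data like these arise in two stages: pulses carry plasmid into cells lying over the pores, and the cells then express what they received. Label measured immediately reports the first stage, while GFP two days later reflects both. When uptake and survival match, a difference in brightness can reasonably be assigned to the vector.

The first stage can nearly fail if suspended cells are centrifuged onto polycarbonate and pulsed within minutes. They probably lack time to adhere and seal, even with fibronectin, and a thin alumina coating is then worth using. His fibroblasts grew on the inserts for two days, spread well and took up plenty of label. That problem is absent, and his inserts and his interpretation are both sound.

He can finish the analysis in the normal way:

1. Gate on single live cells, using the same gates for both vectors, so that debris and doublets do not distort brightness.
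2. Set the positive thresholds with untreated cells, and check them against cells pulsed without plasmid, since pulsing can alter background fluorescence.
3. Tabulate immediate uptake for each run, documenting that both vectors had the same starting point.
4. Report the GFP-positive fraction and the median GFP intensity at 48 hours, which distinguish how many cells express from how strongly they do so.
5. Give absolute cell counts relative to the number reseeded, because a viability stain cannot see cells already washed away.
6. Calculate the brightness ratio between vectors within each independent run, and summarise those ratios across at least three runs. The run is the unit of replication, however many cells were measured.

He should go ahead with the brighter vector. The conclusion applies to these fibroblasts at 48 hours, so a move to another cell type or a longer experiment would call for a quick repeat.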